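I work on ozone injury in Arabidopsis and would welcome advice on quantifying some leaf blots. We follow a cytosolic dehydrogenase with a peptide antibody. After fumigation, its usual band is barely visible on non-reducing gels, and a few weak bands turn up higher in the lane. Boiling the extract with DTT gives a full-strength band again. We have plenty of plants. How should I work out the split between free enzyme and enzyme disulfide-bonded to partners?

Run the extract unreduced first, and apply DTT to the gel lane afterwards. This records each molecule's original size before restoring its visibility. Ozone may have modified the free enzyme so that your antibody overlooks it, even if most of it still runs in the usual place. Boiling with DTT merges that pool with enzyme released from partners, while either band loss or band ratios could exaggerate the bonded share.

Here is how to set up this diagonal gel.

1. Infiltrate fumigated and clean-air leaves with N-ethylmaleimide (NEM) before grinding. Try 100 mM for five minutes, though leaves may need adjustment.
2. Spike each extract with ladder, which will mark the diagonal, and run two non-reducing lanes of it slowly.
3. Blot one lane from each pair, and calculate L = 1 − (ozone monomer/clean-air monomer).
4. Cut out its twin and soak it in 500 mM DTT for 15 minutes at 65 °C. Vary the concentration on spare lanes to confirm that recovery is maximal.
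5. Place the strip sideways on a fresh gel, cover it with reducing buffer, run, and blot.
6. Find the free enzyme on the diagonal (D), and add up the spots level with it that came from higher bands (C). Weak spots may need longer exposure, but keep every value unsaturated and on one scale.

Your bonded share is about C/(C + D). L minus that share approximates the overlooked free enzyme, provided the clean-air enzyme was all visible monomer. Treat both as rough, because bulky complexes may barely enter the gel.

Verify that reduced extracts contain equal amounts of enzyme, that a known disulfide dimer such as 2-Cys peroxiredoxin runs below the diagonal, and that reduced samples give similar signals with and without NEM.

This concern rests on qualitative observations of one mammalian protein, with the modification unidentified. A strong diagonal spot where your direct blot was nearly blank would show that it applies to your enzyme.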